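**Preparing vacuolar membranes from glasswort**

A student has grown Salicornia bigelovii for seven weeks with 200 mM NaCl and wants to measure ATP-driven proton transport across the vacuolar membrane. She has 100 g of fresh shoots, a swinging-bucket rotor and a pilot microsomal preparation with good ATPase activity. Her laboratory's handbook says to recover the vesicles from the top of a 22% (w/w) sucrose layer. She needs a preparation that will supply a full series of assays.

A sucrose layer holds back only vesicles less dense than itself. The handbook's layer is about 1.09 g/mL, whereas tonoplast from these shoots bands near 1.11–1.13 g/mL, equivalent to 26–31% sucrose. Most of it would sink past the collection point. The student should locate the membrane before choosing her layers.

1. Measure the osmolality of shoot sap and bring the grinding buffer to that value with sucrose. Fix the EDTA and magnesium concentrations, since endoplasmic reticulum is denser when it retains ribosomes.
2. Prepare microsomes and load them on a continuous 20–45% sucrose gradient. Omit carbonate and urea washes, which open vesicles and inactivate pumps.
3. Centrifuge for about 14 hours at 100,000 × g and 4°C.
4. Collect twelve equal fractions and determine percent sucrose by weight, w, by refractometry. Density at 20°C is approximately 0.998 + 0.0038w + 0.000017w² g/mL.
5. Probe every fraction for V-ATPase (tonoplast), P-type H⁺-ATPase (plasma membrane) and PsbA (thylakoid). Bafilomycin-sensitive ATPase, vanadate-sensitive ATPase and chlorophyll are the respective substitutes. Check endoplasmic reticulum and mitochondrial markers as well.
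6. Calculate each fraction's share of total tonoplast marker alongside its signal per milligram. A clean band may contain very little membrane.
7. Pool the peak, or make future preparations with two steps that closely bracket its density and collect between them.
8. Verify sealed, working vesicles by fluorescence quenching that bafilomycin prevents and ammonium reverses.

If calibration must wait, an untested starting point is 22–24% over 32–34% sucrose, spun at 100,000 × g for two to three hours. Assay the band between those layers, the upper band and the pellet before discarding anything.

The quoted density is estimated from fraction positions, and neither its cause nor pumping activity in that region is established. The student's own readings and assays take precedence.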